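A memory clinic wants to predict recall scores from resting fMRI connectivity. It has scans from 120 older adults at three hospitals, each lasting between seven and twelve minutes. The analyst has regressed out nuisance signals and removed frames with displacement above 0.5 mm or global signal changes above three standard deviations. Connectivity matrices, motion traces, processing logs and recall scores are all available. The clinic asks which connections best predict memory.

Most analysts would first confirm that connectivity is unrelated to mean displacement and then train the model.

Question 1. Why could that produce a misleading memory marker?

Answer. Displacement averaged after scrubbing leaves out the largest movements and does not record how many frames disappeared. Someone who lost half a scan may look ordinary on that measure while having noisy or biased connectivity. If people with poorer recall lose more frames, the model could learn data loss, and cross-validation would not expose this.

Question 2. What should be calculated before training?

Answer. Obtain each person's scrubbed-frame count and retained proportion alongside their mean displacement in retained frames. Taking one hospital at a time to avoid site confounding, correlate all three with every connection. Build a null for each by repeatedly permuting it across people. Scale the observed and null histograms to sum to one, using identical bins, and add up the smaller value in each bin. All three overlaps should exceed 0.95.

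Question 3. Suppose motion passes but retained proportion fails. What follows?

Answer. Training waits. Review the denoising and check that each person's connectivity distribution peaks near zero with a slightly positive mean. Remove corrupted scans, irreparable normalisation failures, and people with retention below Q1 − 3 × IQR or motion above Q3 + 3 × IQR, using this sample's quartiles and interquartile range. Proportion is the fair basis because counts penalise long scans.

Recalculate all three overlaps. If a failure persists, consider excluding the lowest-retention participants singly until all pass, but switch denoising if many would go. Lock these choices before modelling recall, and publish the overlaps from before and after exclusion.

The cutoff is conventional, exclusions tuned to it flatter the final score, and passing has not been shown to remove bias from behavioural associations. Check afterwards whether the model's predictions track retained proportion.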